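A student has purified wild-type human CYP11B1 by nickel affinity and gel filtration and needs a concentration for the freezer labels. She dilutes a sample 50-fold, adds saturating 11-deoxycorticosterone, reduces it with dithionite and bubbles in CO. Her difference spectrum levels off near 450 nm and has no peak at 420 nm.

**1. Does this spectrum count all her enzyme?**

Probably not. Only ferrous heme binds CO, and dithionite reduces CYP11B1 only partly, even with saturating substrate. The unreduced portion cancels on subtraction, so a clean plateau can still read low.

**2. How can she get complete conversion?**

She should replace the steroid with 5 mM Cymal-5 in a fresh sample, add dithionite, scan, and then bubble CO. Absolute spectra against an enzyme-free blank must show a maximal 448 nm peak, with no remaining 392 nm peak or 420 nm bump. After she subtracts the pre-CO scan, her stock concentration in µM is (ΔA450 − ΔA490) × 50 / 0.091 for a 1 cm path.

**3. How can she measure it without reduction?**

She can add 400 µM 11-deoxycorticosterone to another 50-fold dilution, confirm a complete shift to about 392 nm, and calculate A393 × 50 / 0.096. This uses a general P450 coefficient, 96 mM⁻¹ cm⁻¹, and can include inactive heme. For pure protein, it is the value to use if CO conversion stays incomplete.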